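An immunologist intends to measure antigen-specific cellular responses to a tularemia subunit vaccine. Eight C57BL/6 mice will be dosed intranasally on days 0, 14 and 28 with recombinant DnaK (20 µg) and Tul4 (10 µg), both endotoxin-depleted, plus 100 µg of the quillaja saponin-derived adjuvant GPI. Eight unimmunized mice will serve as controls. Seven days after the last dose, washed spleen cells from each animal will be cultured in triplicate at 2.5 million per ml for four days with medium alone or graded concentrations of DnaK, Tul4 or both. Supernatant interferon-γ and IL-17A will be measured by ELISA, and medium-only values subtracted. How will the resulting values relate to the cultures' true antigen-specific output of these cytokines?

My first question is whether the adjuvant could leave spleen cells releasing cytokines regardless of antigen, since only the vaccinated mice receive it. To mislead, that activation would have to persist for a week after nasal dosing, survive washing, and appear mainly when protein is added. Direct carryover should be negligible, and any continuing spontaneous release will also occur in each animal's medium-only wells and be subtracted. A lingering increase in innate responsiveness is conceivable, but I would expect it to be small beside recall after three immunizations.

I also consider whether the proteins themselves stimulate innate cells. Bacterial DnaK can activate antigen-presenting cells, and Tul4 can engage TLR2, particularly if lipidated, so endotoxin depletion does not guarantee inertness. Medium subtraction would not remove this contribution. However, substantial interferon-γ and IL-17A release generally depends on primed lymphocytes, and unimmunized spleen cells given the same protein concentrations will show how much arises without priming. I expect little.

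Finally, a four-day supernatant reflects secretion minus uptake and degradation. Both cytokines are reasonably stable and accumulate well in such cultures, so losses are unlikely to distort the comparison.

I therefore expect the subtracted values to track true antigen-specific output well, as net accumulation over four days, provided samples are diluted into the ELISA's working range. Vaccinated cultures should show dose-dependent responses, with unimmunized cultures near baseline. The response to both proteins need not equal the sum of the separate responses, and the values describe whole-culture output without giving the number of responding cells.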